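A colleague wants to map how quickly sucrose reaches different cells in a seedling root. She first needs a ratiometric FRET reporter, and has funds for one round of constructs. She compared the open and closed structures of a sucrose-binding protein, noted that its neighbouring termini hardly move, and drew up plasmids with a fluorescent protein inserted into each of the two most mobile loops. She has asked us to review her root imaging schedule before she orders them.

The schedule depends on getting a working sensor, and I would change the constructs first. Loop movement alone is a poor guide. Two whole proteins can obstruct folding or closure, while a pair on adjacent termini can respond by rotating, because FRET depends on orientation as well as distance. These explanations are likely but unproven, and direct comparisons are scarce.

She should keep the binding protein intact and fuse the donor and acceptor to its ends. Crossing five donors with five acceptors, native and circularly permuted, gives 25 pairs, all of which should be tested. She should take full spectra at low and high sucrose and keep clones whose two peaks reproducibly move oppositely, whichever rises. Next she should try three, five and seven residues in each linker independently, and confirm a reversible change in donor lifetime.

Before ratios become arrival rates, the sensor needs titration with sucrose, competing sugars and mixtures, followed by calibration in root cells. Exposed loops away from the pocket remain her fallback if the library fails.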